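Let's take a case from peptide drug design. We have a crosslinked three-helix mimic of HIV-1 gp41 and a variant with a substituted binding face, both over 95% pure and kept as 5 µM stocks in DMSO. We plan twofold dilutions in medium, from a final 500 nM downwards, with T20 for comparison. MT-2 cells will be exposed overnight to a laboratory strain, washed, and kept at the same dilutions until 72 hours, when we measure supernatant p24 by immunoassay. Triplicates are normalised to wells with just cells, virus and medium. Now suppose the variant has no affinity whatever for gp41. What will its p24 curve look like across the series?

With no affinity for gp41, the variant shouldn't block fusion, so my first thought is a flat line near 100%. But p24 output also depends on having healthy cells, so I need to ask what else changes along the series.

Could the peptide itself be toxic? Amphipathic helices can damage membranes, but that usually takes micromolar concentrations. At 500 nM and below, in medium that presumably contains serum, I wouldn't expect much effect.

Then I look at the stock. Going from 5 µM to 500 nM is only a tenfold dilution, so the top well contains 10% DMSO. Diluting in medium gives 5% at 250 nM, 2.5% at 125 nM, 1.25% at 62.5 nM and about 0.6% at 31 nM. T-cell lines generally tolerate roughly 0.5% for days, begin to suffer at around 1 to 2%, and largely stop growing or die at 5 to 10%. The wash gives no relief because the same dilutions go back on until 72 hours, and the reference wells contain no DMSO, so normalisation won't cancel the damage.

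I therefore expect a convincing but false inhibition curve. The p24 should be near background at 500 and 250 nM, substantially reduced at 125 nM, perhaps modestly reduced at 62.5 nM, and back near 100% from about 16 to 31 nM downwards. That gives an apparent IC50 of very roughly 60 to 150 nM, entirely from solvent. The real mimic would carry the same artefact, and T20 would reveal it only if prepared the same way and not already fully inhibitory at those doses. I would remake the stocks at 0.5 mM or more, hold DMSO at 0.1% in every well including the virus controls, and measure viability in parallel uninfected cells. The variant should then give a flat line.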